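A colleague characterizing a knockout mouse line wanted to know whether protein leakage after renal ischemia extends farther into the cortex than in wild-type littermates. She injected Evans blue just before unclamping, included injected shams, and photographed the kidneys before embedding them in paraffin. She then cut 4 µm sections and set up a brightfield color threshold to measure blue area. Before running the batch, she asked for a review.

The measurement should be changed to albumin immunostaining. A blue threshold is likely to select blood that entered vessels after injection, while missing escaped dye, which can be invisible at this thickness despite an intensely blue organ. A genotype difference in congestion could then pass for a difference in permeability.

She should stain the existing blocks with an antibody validated for mouse albumin, using peroxidase and diaminobenzidine (DAB) detection. She should titrate until shams show only faint vessels and small tubular droplets. Because hemoglobin also develops DAB, she needs a peroxidase quench, plus no-primary and DAB-only slides from injured kidneys. The endpoint is the percentage of tubules in each zone with luminal or diffuse cytoplasmic brown staining, leaving out vessels and droplets.

Her photographs remain useful for overall leak, and blue red cells on unstained slides show where flow returned. The concern rests on limited observations in rats, so she should check it in her mice by locating albumin-positive tubules and seeing whether they are colorless on the neighboring unstained section.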